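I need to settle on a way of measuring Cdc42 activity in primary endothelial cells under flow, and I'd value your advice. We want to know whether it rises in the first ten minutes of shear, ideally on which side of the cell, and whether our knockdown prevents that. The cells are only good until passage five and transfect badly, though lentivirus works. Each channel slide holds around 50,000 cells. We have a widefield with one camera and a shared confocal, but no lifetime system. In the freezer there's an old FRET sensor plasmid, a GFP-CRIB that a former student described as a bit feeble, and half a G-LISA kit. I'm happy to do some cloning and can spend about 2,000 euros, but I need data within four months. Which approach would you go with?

I'd use a lentiviral relocation sensor, dimericTomato-wGBD (the WASp CRIB domain), on the confocal. It gives timing and sidedness, usually with better contrast than a single GFP-CRIB. Clone just one CRIB and let the tag pair it up, since back-to-back copies can sit on the membrane before stimulation.

- Allow six weeks for cloning and virus, including a spectrally separate membrane marker for ratioing. Transduce at passage two and image dim cells.
- Check that the sensor is mostly cytosolic at rest, then validate with constitutively active Cdc42 and Cdc42 knockdown.
- Record five minutes of baseline, then every 20 seconds under shear with focus lock. Compare upstream and downstream edges in control and knockdown cells across three independent experiments.

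If there's no convincing response by week eight, fall back on G-LISA, pooling slides and checking the old kit's positive control first, though you'll lose sidedness. I'd skip the FRET sensor, since its similar fluorophore sequences can recombine in lentivirus.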